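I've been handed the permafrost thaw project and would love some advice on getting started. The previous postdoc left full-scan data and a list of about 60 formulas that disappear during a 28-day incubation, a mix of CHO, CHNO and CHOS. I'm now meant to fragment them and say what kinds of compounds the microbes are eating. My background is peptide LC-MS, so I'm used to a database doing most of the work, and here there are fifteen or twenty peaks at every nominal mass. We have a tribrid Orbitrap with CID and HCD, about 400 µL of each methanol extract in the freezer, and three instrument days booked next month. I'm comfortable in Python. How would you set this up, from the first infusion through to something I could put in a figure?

I'd use targeted infusion MS/MS and compare neutral losses. Each formula hides many isomers, so expect to identify functional groups rather than individual compounds.

- Beforehand, confirm that the targets persist in any killed controls, and prioritise about 20 that dominate their nominal mass.
- On day one, optimise on Suwannee River fulvic acid, matching the original polarity (probably negative). Dilute 25 µL of extract to roughly 20 mg C/L in 1:1 methanol and water, and infuse at 3 to 5 µL/min.
- On day two, fragment the starting extracts using 0.4 to 0.7 m/z isolation, Orbitrap detection at 240,000 or more, and 50 to 100 scans. Try CID at 30% for losses and HCD at 20, 40 and 60 for small ions.
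- On day three, run day-28 extracts, replicates and blanks. Genuine target fragments should fade with their precursors.

In Python, check the formulas first, since even symmetrical peaks, especially CHOS, may hide ions containing P, Cl or F. Recalibrate on CO2 and water losses, then match all precursor minus fragment masses within 0.2 mDa against reference losses including those elements. Flag targets where such losses recur more than decoys, and confirm with isotopologues or higher resolution, as matches are only suggestive.

Then assign fragments within 1 to 2 ppm as subformulas of every co-isolated precursor, flagging ambiguous parents. CO2 loss suggests carboxyl groups, methyl radical loss suggests methoxy aromatics, and m/z 96.960 suggests sulfate esters. Hopelessly crowded targets will need LC.

For the figure, make a heatmap of formulas against normalised loss intensities, grouped by CHO, CHNO and CHOS. Include persistent neighbours from the same windows, which give you a comparison group for free.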